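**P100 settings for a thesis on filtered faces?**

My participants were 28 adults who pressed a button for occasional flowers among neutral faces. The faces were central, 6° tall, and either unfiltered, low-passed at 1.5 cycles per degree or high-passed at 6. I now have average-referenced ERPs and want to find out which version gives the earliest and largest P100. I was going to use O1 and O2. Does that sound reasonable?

**Accepted answer**

Go with PO7/PO8 for all three. Your high-pass faces may give a negative peak at O1 and O2, and at Oz too, leaving no true P100 to pick. This isn't universal across labs, so plot each version at those five sites and confirm positive peaks wherever you measure. A merged average can hide the flip.

Don't anticipate a winner for either timing or size, as published orderings conflict. Search the same interval for every version, beginning with 60 to 140 ms and going beyond that if any peak needs more room.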